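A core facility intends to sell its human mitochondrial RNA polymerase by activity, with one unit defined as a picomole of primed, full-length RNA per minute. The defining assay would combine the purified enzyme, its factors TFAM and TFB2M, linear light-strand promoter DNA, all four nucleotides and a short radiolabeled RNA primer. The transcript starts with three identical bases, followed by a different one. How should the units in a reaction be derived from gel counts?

Ordinarily one would shorten or shift the primer to avoid slipping on the repeat, but that backfires in this system with single nucleotides. The dinucleotide slips or stops dead, and the +2 to +4 trimer primes poorly, while the +1 to +3 trimer primes efficiently. Losses with all four nucleotides remain unproven.

Each primed transcript inherits one label, so its band's share of lane counts, including unused primer, equals the fraction converted. Hence, during the linear phase, units = primer picomoles × that share ÷ minutes. Define the unit using the 5′-phosphorylated +1 to +3 trimer.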